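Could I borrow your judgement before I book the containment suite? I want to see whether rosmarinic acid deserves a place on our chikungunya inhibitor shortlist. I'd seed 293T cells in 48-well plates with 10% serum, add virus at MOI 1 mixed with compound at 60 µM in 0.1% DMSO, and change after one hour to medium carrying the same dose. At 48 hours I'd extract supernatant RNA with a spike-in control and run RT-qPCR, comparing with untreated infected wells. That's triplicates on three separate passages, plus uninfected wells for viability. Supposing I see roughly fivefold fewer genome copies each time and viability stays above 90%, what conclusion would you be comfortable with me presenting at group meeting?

If this result later proved misleading, the first place I'd look is the comparison with untreated wells, since only the treated ones receive DMSO. Neither the spike-in nor the viability test would reveal a solvent effect on infection. But 0.1% DMSO would have to remove about 80% of viral output while leaving the cells healthy. At that concentration, effects in 293T cells are generally small, so it is an implausible explanation for a fivefold drop. Matching the DMSO in your comparison wells is easy and tidy, but I wouldn't expect it to change the answer.

I'd next ask whether you could have fewer measured copies without less virus being released. Polyphenols can interfere with RT-qPCR, but extraction should remove most of the compound, and your spike-in would expose anything approaching a fivefold loss, which is about 2.3 cycles.

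Finally, a percentage viability can miss slowed growth, leaving fewer cells to make virus. Explaining the whole effect that way would require almost complete arrest over 48 hours. That is unlikely with 60 µM rosmarinic acid in 10% serum, and it would be obvious from the confluence of your uninfected wells.

I'd book the suite. With that result, I'd be comfortable with you saying that 60 µM rosmarinic acid reproducibly lowers extracellular chikungunya RNA about fivefold at 48 hours in 293T cells, without appreciable loss of viability, and deserves a place on the shortlist. Because the compound is present in the inoculum and throughout infection, it could act on the particles, on entry or on a later step, including through the host cell, so leave the mechanism open. A dose-response series with infectious titres would be the natural follow-up.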